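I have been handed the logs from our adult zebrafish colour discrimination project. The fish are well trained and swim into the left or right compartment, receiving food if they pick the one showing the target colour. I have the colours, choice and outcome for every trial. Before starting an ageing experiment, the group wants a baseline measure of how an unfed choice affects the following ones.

If a fish sometimes ignores colour and hugs one side, those spells could dominate its errors and make switching look like repetition overall. I therefore need engagement estimated trial by trial. I'll fit a hidden Markov model with logistic colour and bias terms per state, assign trials at 0.8 posterior probability, and run the history regression separately for colour-guided and side-biased states, preserving the original lags. Positive error weights that hardly fade, or repetition building over successive mistakes, would suggest contamination. Splitting could itself create switching, so I'll also analyse simulated state-switching fish without history effects.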